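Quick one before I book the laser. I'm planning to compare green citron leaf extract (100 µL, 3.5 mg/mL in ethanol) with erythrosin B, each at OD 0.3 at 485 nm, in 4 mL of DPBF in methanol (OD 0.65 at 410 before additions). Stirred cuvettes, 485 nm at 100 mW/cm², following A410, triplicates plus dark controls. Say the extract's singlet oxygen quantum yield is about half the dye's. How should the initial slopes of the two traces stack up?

Your A410 is the sum of the remaining DPBF and any sensitizer absorbance, and chlorophylls absorb strongly there. The extract cuvette will start well above 0.65, perhaps roughly 1.3 to 1.8. A constant background doesn't change the slope in absorbance per second, provided the instrument remains linear. It would distort A/A0 or logarithmic plots unless you subtracted it first.

If the extract made no singlet oxygen, could the trace still fall? Direct bleaching could do that, and dark controls wouldn't reveal it. However, DPBF absorbs very little at 485 nm, and leaf pigments bleach far less efficiently per photon than DPBF is consumed by a good sensitizer. With the yield you propose, these losses should be a small fraction of the signal. Illuminating DPBF alone and extract alone will give you the corrections.

Speed matters more in practice. At OD 0.3, each sample absorbs half the light. Assuming a 1 cm² beam, that is roughly 50 µM of photons per second in your volume. With a dye yield near 0.6 and roughly a fifth of the singlet oxygen trapped, your approximately 30 µM DPBF would half disappear in a few seconds. A narrower beam slows this proportionally, but readings tens of seconds apart could miss the initial slopes and make the samples look alike.

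Since absorbed light, starting DPBF and solvent are essentially matched, the extract's initial slope should be about half that of erythrosin B, with its trace starting higher. Compare absolute slopes over the first 10 to 15% of DPBF loss, recording fast enough to resolve that stretch or attenuating the beam equally for both.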